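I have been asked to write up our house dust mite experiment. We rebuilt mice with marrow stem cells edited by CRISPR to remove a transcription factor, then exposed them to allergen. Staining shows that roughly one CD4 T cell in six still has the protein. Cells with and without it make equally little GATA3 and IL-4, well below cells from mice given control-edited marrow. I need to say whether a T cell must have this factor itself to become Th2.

I cannot say yet. Th2 cells supply IL-4 to one another, so the few intact cells may be failing for lack of signal, whatever tool disabled their neighbors. I need both genotypes inside a working response.

I will reconstitute irradiated hosts with equal amounts of edited and control marrow, distinguishing both donors and the host by CD45 alleles. After at least eight weeks, I will challenge and compare GATA3+ IL-4+ frequencies between donors, paired by mouse. Edited cells lagging beside robust controls would show an intrinsic defect. If controls also fail, I will lower the edited share.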